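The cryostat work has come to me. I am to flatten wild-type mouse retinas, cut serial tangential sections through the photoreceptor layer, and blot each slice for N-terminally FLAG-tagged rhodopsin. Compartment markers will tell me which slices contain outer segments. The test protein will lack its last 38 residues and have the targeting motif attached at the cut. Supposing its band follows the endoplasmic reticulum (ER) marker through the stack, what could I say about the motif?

The natural first move is to lay that profile over the full-length one and call the motif inactive. But this cut also removes the lysine next to the final transmembrane helix. In wild-type mouse rods, tailless rhodopsin without that lysine fails to reach the outer segment even with a functional motif. The failure happens in the living cell, so blotting slices will mislead me just as imaging would.

I need to change the DNA before I cut any tissue. My set will be the bare truncation, the motif fusion, a short lysine-containing native stub, and lysine followed by motif. Full-length, untargeted and ER-resident proteins will supply reference profiles.

For each retina, I'll keep the bands within the linear range, sum the FLAG signal in outer segment slices, and divide by the sum across all slices. With lysine and motif together I expect roughly a third to arrive, so strong bands in the deeper slices are compatible with rescue.

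I'll request the missing plasmids today and judge the motif by how much signal it shifts into outer segment slices when the lysine is present.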